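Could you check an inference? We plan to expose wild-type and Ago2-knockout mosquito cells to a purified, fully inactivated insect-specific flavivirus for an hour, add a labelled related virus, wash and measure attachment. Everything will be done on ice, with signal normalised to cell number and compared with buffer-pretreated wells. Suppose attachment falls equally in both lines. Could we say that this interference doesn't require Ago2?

Unequal seeding would be the common objection, but you normalise to cell number. Your design also resembles those in which a pretreatment harms vulnerable cells and the harm is read as its specific action. High doses of some drugs that activate the energy sensor AMPK, for example, impair mitochondria and so inflate the apparent direct effect. With live insect-specific flaviviruses, days of replication can severely injure cells lacking RNA interference, probably creating false exclusion that leaves Ago2's role unreadable.

That injury needs an active infection. Your first virus cannot replicate, and the cells stay chilled throughout a brief assay.

So yes, run it as planned. Equal reductions, measured with reasonable precision, would show that this attachment block doesn't need Ago2. Word the conclusion in terms of attachment, since that is the step you measure.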